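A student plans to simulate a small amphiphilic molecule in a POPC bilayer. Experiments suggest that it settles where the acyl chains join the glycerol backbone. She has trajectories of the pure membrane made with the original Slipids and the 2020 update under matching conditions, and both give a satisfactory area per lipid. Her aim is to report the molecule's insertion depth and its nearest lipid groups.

Question 1. Why shouldn't she simply use the newer version?

Answer. Its gains in headgroup and glycerol order come at a cost just where her molecule sits. The sn-1 order error grows about fourfold, and the esters lose their stagger. Neither area nor an error averaged over the whole lipid exposes this.

Question 2. What should she extract from her trajectories?

Answer. She needs S = ⟨3cos²θ − 1⟩/2 for individual hydrogens, θ being the angle from the membrane normal to the C–H bond. She should average absolute deviations from NMR separately for each chain and for the headgroup with glycerol. A gap exceeding 0.02 between partner hydrogens at sn-1 C2 or C3 signals an artifact. She should then subtract the sn-1 ester's mean distance from the midplane from that of sn-2. The result should be positive beyond its block-averaged error.

Question 3. What should she choose, and how confidently?

Answer. These criteria should favor the original, although its glycerol contacts remain doubtful. The evidence is narrow and concerns pure bilayers, so any claim about contacts with a particular chain needs solute runs with both versions.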